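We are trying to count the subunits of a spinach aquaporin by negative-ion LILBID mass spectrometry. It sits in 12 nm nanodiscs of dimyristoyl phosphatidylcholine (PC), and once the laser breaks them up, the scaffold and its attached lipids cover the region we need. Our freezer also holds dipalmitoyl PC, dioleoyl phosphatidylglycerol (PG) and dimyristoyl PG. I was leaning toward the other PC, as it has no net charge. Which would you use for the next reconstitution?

Use dimyristoyl PG, which should leave a little over half as much lipid on the scaffold. Negative charge and hydrogen bonding do not increase scaffold retention, so avoiding PG gains you nothing. The chains matter, however: dioleoyl PG stays on about as well as PC, and PC remains high with either of your chain types. A smaller scaffold may help further if the aquaporin fits.

The evidence is limited to empty discs, so compare their peak widths at fixed laser energy first. Then confirm the aquaporin's activity and assembly in PG.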